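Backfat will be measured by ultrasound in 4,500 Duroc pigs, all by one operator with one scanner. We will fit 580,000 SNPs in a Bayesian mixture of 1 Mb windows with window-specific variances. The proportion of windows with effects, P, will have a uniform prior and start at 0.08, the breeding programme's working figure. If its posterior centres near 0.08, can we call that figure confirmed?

Differences between operators need not concern us, as there is only one. My concern is that two parts of the model can produce the same outcome. Wherever one parameter can compensate for another, a steady estimate may just mean that little is pushing it to move.

Here a window can be switched off outright or kept with almost no variance. P may therefore stay around 0.08 whatever the truth, and you would confirm the working figure by having typed it in. Simply sharing one variance risks the inclusion of nearly every window, probably because SNPs so far in excess of records can reproduce noise. Both behaviours occur in cattle simulations. They are only suspected in pigs, but that is enough to withhold confirmation.

Please obtain P from a sparser, common-variance pilot and carry it into the dense analysis as a constant:

1. Keep the windows and select about 50,000 evenly spaced SNPs.
2. Fit one common variance, with SNP inclusion probability min(1, 10/m) in included windows of m SNPs.
3. Run chains from 0.04 and 0.4, and distrust results that depend on the start or approach one.
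4. Simulate traits of known P on the Duroc genotypes. If these are not recovered, thin further or report a range of assumed values.
5. If they are, fit all SNPs with P fixed at the pilot's posterior mean, using min(1, 2/m) and a recalculated variance prior. Window-specific variances can return at this stage.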